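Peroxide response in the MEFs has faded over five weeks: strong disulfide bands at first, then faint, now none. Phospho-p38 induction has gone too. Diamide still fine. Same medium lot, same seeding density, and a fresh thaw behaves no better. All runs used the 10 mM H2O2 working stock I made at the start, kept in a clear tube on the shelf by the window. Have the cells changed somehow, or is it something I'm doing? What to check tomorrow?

Your peroxide working stock has most likely decomposed. Dilute H2O2 doesn't keep well, especially in light at room temperature, and five weeks by a window fits the gradual fade. Losing both the disulfides and phospho-p38 points to a lost stimulus, while the normal diamide response and the unhelpful fresh thaw argue against the cells or the blotting.

Tomorrow, make a fresh dilution from the concentrated bottle. A 30% solution is about 9.8 M, so 10 µL into 9.8 mL of pure water gives roughly 10 mM. Read the old and new stocks at 240 nm against water, using a quartz or suitably UV-transparent cuvette. With an extinction coefficient of 43.6 per molar per centimeter, 10 mM should read about 0.44 over a 1 cm path. Peroxide test strips will also reveal a large loss if you dilute into their range.

Then treat matched wells with vehicle, old stock, fresh stock and diamide, using your original dose and timing, and blot for the disulfides and phospho-p38. If only the fresh peroxide restores the response, you have your answer.

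If the fresh dilution also reads low, replace the concentrated bottle. If it reads correctly but the cells don't respond, check whether the peroxide is being consumed before it reaches them. Pyruvate in the medium scavenges it quickly, and serum contributes, so don't let it sit premixed. Try 50, 100, 250 and 500 µM in warm HBSS or serum-free, pyruvate-free medium, sampling at about 5 minutes for disulfides and 15 to 30 minutes for p38.

From now on, keep the concentrate dark at 4 °C, make dilutions just before use and discard them that day. Treat the earlier runs on the aging stock as having an unknown dose, and repeat any you need for quantitative comparisons.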